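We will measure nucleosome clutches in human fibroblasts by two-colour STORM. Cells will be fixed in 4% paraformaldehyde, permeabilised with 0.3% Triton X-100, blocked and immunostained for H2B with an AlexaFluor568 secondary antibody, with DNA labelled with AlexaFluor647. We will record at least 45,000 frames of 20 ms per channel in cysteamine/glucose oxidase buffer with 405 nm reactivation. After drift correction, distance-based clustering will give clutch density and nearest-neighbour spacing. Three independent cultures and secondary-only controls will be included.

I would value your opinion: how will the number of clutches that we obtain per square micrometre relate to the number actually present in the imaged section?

I start from what clutch counting relies on: each small group of nucleosomes must yield enough precise localisations to pass a clustering threshold. The method was established with AlexaFluor647-type reporters, which blink brightly and repeatedly in cysteamine with oxygen scavenging. Here that dye is on the DNA, while the count depends on AlexaFluor568.

AlexaFluor568 does blink, but in this buffer it generally gives fewer photons per event and poorer switching. In a densely labelled nucleus, that means more overlapping or rejected events and fewer usable localisations. Would the loss matter? A large clutch could lose half its localisations and still be detected, but many clutches hold only a few nucleosomes and carry very few antibodies, so the same loss would drop them below threshold. Poorer precision also merges close neighbours. Recording 45,000 frames cannot recover bleached dyes, and secondary-only controls cannot reveal missing signal.

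I also wonder whether repeated blinking or fragmentation of large clutches could inflate the count. Some of that will occur, but blinks from one antibody mostly fall within one cluster, so I doubt it would offset the losses.

I therefore expect fewer clutches per square micrometre than are actually present, with inflated nearest-neighbour distances and a bias towards large clutches. The size of the shortfall needs measuring. I would swap the dyes or image H2B alone with AlexaFluor647, and consider DNA-PAINT for H2B in the two-colour experiment. Even then, I would report detected clutch density, since antibody access remains incomplete.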